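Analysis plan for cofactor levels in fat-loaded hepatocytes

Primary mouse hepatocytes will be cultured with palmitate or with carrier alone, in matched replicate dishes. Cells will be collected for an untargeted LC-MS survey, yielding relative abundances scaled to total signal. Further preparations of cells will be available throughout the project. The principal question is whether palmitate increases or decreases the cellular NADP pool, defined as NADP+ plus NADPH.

The survey will supply only a provisional direction, because untargeted workflows can invert an NADP pool change even in replicated, controlled experiments. The evidence is limited to one cancer cell case of undetermined cause. Our workflow has not been validated for these cofactors in hepatocytes, so confirmation will proceed regardless of statistical significance.

Both conditions will be repeated in newly prepared cultures, five replicates apiece. Archived extracts will not be used, since reanalysis cannot reverse changes during collection or extraction. Cells will be quenched rapidly without trypsinization and extracted cold, and acidic extracts will be brought promptly to pH 8 to limit NADPH loss. Targeted LC-MS with an internal standard and calibration curves will quantify each form.

The endpoint will be (NADP+ + NADPH) / cell number. Survey data will also be expressed per cell before comparison.

Concordant directions will be reported. Discordance will trigger recovery tests, with each form spiked into both conditions at extraction. The targeted result will then be presented with the discrepancy, except that no direction will be asserted if unequal recovery could explain it.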